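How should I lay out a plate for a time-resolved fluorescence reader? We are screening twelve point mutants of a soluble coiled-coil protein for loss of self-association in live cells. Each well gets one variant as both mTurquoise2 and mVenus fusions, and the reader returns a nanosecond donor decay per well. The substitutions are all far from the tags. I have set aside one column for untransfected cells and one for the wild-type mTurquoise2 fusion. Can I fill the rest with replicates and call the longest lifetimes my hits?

Give half of those remaining wells to the mutants' donor fusions expressed alone, even if you then need a second plate.

Sorting by lifetime assumes that every donor starts from the same value. Yet changing one residue far from a fluorescent tag can move its unquenched lifetime by as much as the transfer you are screening for. Your top hit might associate perfectly well and simply have a longer baseline. A real hit with a shorter baseline could be missed. The cause and prevalence of these shifts are unknown, so let your own wells tell you.

1. On every run, put each variant's donor-only and donor-plus-acceptor wells on the same plate.
2. Subtract background, fit the decays and take amplitude-weighted lifetimes, τ = Σaᵢτᵢ/Σaᵢ, where aᵢ is each component's amplitude.
3. Inspect the donor-only values. If one falls outside replicate scatter, sequence that plasmid and record its emission spectrum.
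4. Rank variants by E = 1 − τ(variant with acceptor)/τ(same variant alone), at comparable measured expression.

Include a non-interacting pair, and confirm hits by co-immunoprecipitation.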